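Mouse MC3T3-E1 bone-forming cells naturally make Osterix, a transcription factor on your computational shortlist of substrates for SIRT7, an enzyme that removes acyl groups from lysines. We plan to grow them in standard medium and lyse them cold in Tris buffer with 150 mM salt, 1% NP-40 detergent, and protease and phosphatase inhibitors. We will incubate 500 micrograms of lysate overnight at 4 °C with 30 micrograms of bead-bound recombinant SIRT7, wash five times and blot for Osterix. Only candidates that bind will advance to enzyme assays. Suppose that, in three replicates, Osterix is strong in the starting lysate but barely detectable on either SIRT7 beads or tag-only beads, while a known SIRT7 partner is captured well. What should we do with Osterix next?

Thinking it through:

Strong Osterix signal in the lysate shows that the protein was extracted and that the antibody detects it, so loss with the nuclear pellet is not the explanation. Good capture of the known partner likewise argues against badly folded or inaccessible bait. That partner may bind through a stable docking surface, however, whereas a substrate may be held mainly through an acylated lysine and its neighbors.

The blot counts total Osterix and says nothing about how much carries that modification. In standard medium, the cells' own deacylases may keep the acylated fraction small. After lysis, protease and phosphatase inhibitors do nothing to protect it. Sirtuins will slow as their NAD+ is diluted, but zinc-dependent deacetylases need no such cofactor and can keep working during a cold overnight incubation. The beads could therefore meet abundant Osterix with little of the form SIRT7 would recognize.

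Whatever binds must then survive five washes. Thirty micrograms of bait is roughly half a nanomole, or around micromolar in a typical incubation volume, enough to capture some of a weak ligand. Yet enzymes commonly release substrates within seconds. Even a complex with a one-minute half-life would retain only about a thousandth of its Osterix after ten minutes of washing, ignoring rebinding. A real substrate could leave in the washes while the stable partner stays, and three replicates would simply repeat that loss.

Keep Osterix on the list and advance it to an enzyme assay despite the binding rule. The risk of a false negative is substantial, although the result gives no positive evidence that it is a substrate. Isolate Osterix from cells treated and lysed with deacylase inhibitors, such as nicotinamide and trichostatin A, and confirm that it is acylated. Then wash out the inhibitors and measure acyl loss with SIRT7 and NAD+, alongside catalytically inactive SIRT7. That comparison should decide whether it stays.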